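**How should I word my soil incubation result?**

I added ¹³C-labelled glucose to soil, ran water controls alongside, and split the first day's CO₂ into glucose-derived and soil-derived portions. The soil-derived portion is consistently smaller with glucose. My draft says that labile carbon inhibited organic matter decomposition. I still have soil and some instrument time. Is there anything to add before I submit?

**Best answer**

Run ¹⁵N pool dilution alongside a repeat incubation. Spike matching glucose and control jars with about 3 mg N per kg as ¹⁵NH₄Cl, then extract at 0, 4 and 24 hours. From ammonium-N (M) and its ¹⁵N atom% excess (E), gross mineralisation over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Your microbes could be using glucose for energy while mining organic matter for nitrogen, so your sentence might be backwards. If both fluxes drop, "inhibited" is defensible. If mineralisation climbs, write that the carbon and nitrogen responses were decoupled.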